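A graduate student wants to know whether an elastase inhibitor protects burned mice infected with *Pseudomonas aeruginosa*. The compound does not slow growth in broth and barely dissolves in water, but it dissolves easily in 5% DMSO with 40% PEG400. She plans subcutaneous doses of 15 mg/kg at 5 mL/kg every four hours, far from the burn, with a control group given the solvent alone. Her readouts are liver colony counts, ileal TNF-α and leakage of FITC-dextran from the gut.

Replace the DMSO/PEG400 with a vehicle shown to leave the infection alone before testing the drug.

**Question 1. Why is her solvent control not enough?**

PEG400 stops *P. aeruginosa* growing at around the strength she plans, and 5% DMSO slows it. Both are also anti-inflammatory. Even injected far from the wound, the mixture can reduce organ counts, cytokines and gut leakage. Her controls could therefore be partly treated, leaving the inhibitor little to improve. Subtracting the control cannot restore that lost effect, while comparing with untreated mice would credit the drug with the solvent's work.

**Question 2. How should she prepare the doses?**

She needs 15 mg/kg divided by 5 mL/kg, or 3 mg/mL. She should dissolve sulfobutylether-β-cyclodextrin or 2-hydroxypropyl-β-cyclodextrin in sterile water at 10–20% w/v, add the dry compound, and stir or sonicate. She then checks pH and tonicity, sterile-filters the clear solution, and assays concentration and stability. If that fails, she can try a carboxymethylcellulose or hydroxypropylmethylcellulose suspension, or corn, sesame or cottonseed oil. These fallbacks must never be given intravenously.

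**Question 3. How will she know that the replacement is suitable?**

She should grow her challenge strain with each excipient, the complete vehicle and medium alone, keeping nutrients equal and watching for slowing as well as arrest. Next she pilots the vehicle against equal-volume saline in burned, infected mice, with her intended route, schedule and readouts. Healthy mice cannot reveal masking. She accepts the vehicle only if any shift is small relative to the expected drug effect, and keeps both controls in the main study. If DMSO or PEG proves unavoidable, she minimizes total exposure and sizes her groups for a smaller effect.

The animal evidence is thin and concerns frequent dosing of the mixture. The replacements are not proven inert, which is why she needs her own pilot.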